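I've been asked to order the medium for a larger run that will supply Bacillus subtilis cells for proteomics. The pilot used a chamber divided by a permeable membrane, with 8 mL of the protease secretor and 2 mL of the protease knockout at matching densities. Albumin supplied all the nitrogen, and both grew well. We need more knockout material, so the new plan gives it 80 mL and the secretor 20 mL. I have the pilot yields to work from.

First I need the knockout's share of all connected cells, counting each side as density times volume. It rises from 0.2 to 0.8. That many non-producers could drain the digested protein and stall both strains, so I can't multiply up the pilot yields.

I'll keep the secretor on the larger side. Reports from other organisms conflict, with some mixtures catching up or outyielding pure producers. Before ordering, I'll try several ratios and albumin concentrations in one layout, follow each to its plateau, and size the order from those yields.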